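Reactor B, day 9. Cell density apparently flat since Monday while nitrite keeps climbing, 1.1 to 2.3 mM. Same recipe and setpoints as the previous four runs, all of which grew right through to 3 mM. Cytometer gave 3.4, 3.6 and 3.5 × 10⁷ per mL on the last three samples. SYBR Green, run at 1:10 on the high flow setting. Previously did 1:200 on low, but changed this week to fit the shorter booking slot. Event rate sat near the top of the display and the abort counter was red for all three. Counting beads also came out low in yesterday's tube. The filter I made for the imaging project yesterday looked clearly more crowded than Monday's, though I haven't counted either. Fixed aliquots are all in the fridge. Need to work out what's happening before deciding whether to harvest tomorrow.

My best bet is that the culture is still growing and I've saturated the cytometer. Going from 1:200 to 1:10 put twenty times more cells in the tube, and high flow multiplied the event rate again. Cells arriving together get counted as one or aborted, so different densities can all read about 3.5 × 10⁷ per mL. The red abort counter, missing beads and more crowded filter all fit.

I'll rerun the three fixed aliquots today at 1:200 on low, with fresh SYBR Green, well vortexed beads, a stained blank and an aliquot from an earlier run if I have one. I'll also run the latest sample at 1:100 and 1:400, aiming for under about 1,000 events per second. If the corrected counts agree across dilutions and bead recovery returns to normal, I can trust them. Staining everything beforehand should get this into a short slot.

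If I can't get a booking, I'll count Monday's and yesterday's filters, at least 400 cells over ten or more fields each, correcting for volume filtered. Nitrite has roughly doubled, so I expect about twice Monday's cells, on the same cells versus nitrite line as the previous four runs.

If the counts really are flat by both methods, I'll look for clumps or wall growth, then check pH offline, the gas supply and whether any medium stock changed. In that case I'd harvest tomorrow, since waiting would only add nitrite.

Otherwise, I'll harvest at my usual point near 3 mM. Doubling from 1.1 to 2.3 mM since Monday puts that roughly a day away, so I'll keep the centrifuge booked and measure nitrite first thing, to catch the cells before the ammonium runs out. This week's three readings get flagged as invalid, since I can't reliably correct them, and from now on I'll save time by running fewer samples and keeping the rest fixed.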